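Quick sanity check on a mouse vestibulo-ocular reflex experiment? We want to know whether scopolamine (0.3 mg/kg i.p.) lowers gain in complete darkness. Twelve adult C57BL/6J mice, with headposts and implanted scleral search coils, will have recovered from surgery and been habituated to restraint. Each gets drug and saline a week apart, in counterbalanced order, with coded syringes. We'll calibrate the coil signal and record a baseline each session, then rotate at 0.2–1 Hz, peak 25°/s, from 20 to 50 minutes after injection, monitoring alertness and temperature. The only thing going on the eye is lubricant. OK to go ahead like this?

A search coil produces a voltage that depends on its orientation in a magnetic field. Calibration converts that voltage to eye angle, and eye velocity relative to the head, divided by head velocity, gives gain. For a lower value to mean that scopolamine weakens the reflex, the coil must follow the eye equally well under both treatments, the stimulus must be the same, and the sessions must differ systematically only in the drug.

Scopolamine dilates the pupil, which would matter for video tracking, particularly in darkness, where a miotic is often applied to keep the pupil measurable. A coil fixed to the sclera does not depend on the pupil, so mydriasis cannot distort its signal and no opposing cholinergic drug is needed. Blurred vision and light sensitivity are likewise irrelevant in complete darkness. Reduced tear secretion could irritate the eye, but lubricant covers that. Any mechanical drag from the coil is shared by both treatments, and calibration and a baseline in each session account for drift across the week.

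The headpost couples the skull to the turntable, so head motion is known and repeatable. Rotation at 0.2–1 Hz and 25°/s is a reasonable range for eliciting a measurable mouse reflex. Recording from 20 to 50 minutes should fall within the action of intraperitoneal scopolamine, and a week is ample for washout.

Attribution to the drug could be weakened by repeated testing, restraint stress or expectation, but counterbalancing, habituation and coded syringes address these respectively. Changes in arousal or body temperature can alter gain, and both are being monitored. If either accompanies a decrease, it will inform the mechanism without undoing the finding that systemic scopolamine lowers gain, since no particular site of action is being claimed. Each of the twelve mice serves as its own control, removing much of the variation between animals.

Each step from voltage to drug effect is therefore supported by the design, and the experiment can go ahead as written.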